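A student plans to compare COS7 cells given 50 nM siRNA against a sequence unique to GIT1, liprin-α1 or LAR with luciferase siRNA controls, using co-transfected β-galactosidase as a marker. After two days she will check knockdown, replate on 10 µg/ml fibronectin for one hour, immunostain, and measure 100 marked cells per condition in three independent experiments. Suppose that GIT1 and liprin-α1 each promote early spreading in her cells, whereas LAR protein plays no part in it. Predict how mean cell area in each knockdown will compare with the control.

Area one hour after replating reflects early spreading, and scoring β-galactosidase-positive cells enriches for those that received siRNA. Might a knockdown also remove GIT2 or a binding partner, confusing the attribution? Unique target sequences make cross-silencing unlikely. Although these proteins associate, losing LAR would have to destabilise much of the liprin-α1 or GIT1 to alter the prediction, and binding alone gives no reason to expect that. Given effective knockdown, each result should therefore follow the target's own role.

Mean cell area will be smaller than the luciferase control after GIT1 or liprin-α1 knockdown, and about the same as the control after LAR knockdown.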